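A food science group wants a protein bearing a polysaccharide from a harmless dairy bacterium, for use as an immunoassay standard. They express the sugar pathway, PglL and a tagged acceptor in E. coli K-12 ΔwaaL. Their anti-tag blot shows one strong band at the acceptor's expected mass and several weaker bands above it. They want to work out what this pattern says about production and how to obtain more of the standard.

Measure conversion in the present host and, if it is low, try deleting wbbH through wbbL before adjusting induction. This follows from how the bands arise.

The glycan is assembled on a lipid carrier and moved to the periplasm, where PglL transfers it to protein. Acceptors that receive nothing form one band, with background-corrected signal U. Those receiving chains of varying length form a ladder, with summed signal G. Every molecule has the same tag, so on an unsaturated blot G/(G+U) estimates conversion. The ladder should react with glycan-specific serum and vanish without PglL.

G depends on the supply of usable lipid-linked glycan. Deleting waaL stops its diversion into lipopolysaccharide, and the disrupted wbbL of K-12 prevents native O-antigen synthesis. Neither change removes the other native O-antigen enzymes. These may compete for precursors or disturb intermediates, although the mechanism and the responsible gene are unknown. Where they interfere, inducing more acceptor leaves the obstacle in place, whereas removing the block can raise sugar yield by about an order of magnitude. Other systems convert well with it present, and the effect on this dairy glycan has to be tested.

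The order of work is therefore as follows.

1. Establish which native genes remain, and measure G/(G+U). High conversion needs no new host.
2. Confirm glycan synthesis by immunostaining a ligase-positive strain.
3. If conversion is low, remove the five genes with Lambda Red and excise the marker. Retain wecA and required precursor genes. The deletion could hurt if the pathway borrows a deleted enzyme.
4. Give both hosts identical plasmids, add 1 mM IPTG at OD600 0.6-0.8, and blot after 10-12 hours at 30 °C.
5. Because the ratio also rises when U alone falls, measure purified conjugate sugar per litre and scale from that.
6. If conversion stays low, investigate glycan supply and expression balance.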